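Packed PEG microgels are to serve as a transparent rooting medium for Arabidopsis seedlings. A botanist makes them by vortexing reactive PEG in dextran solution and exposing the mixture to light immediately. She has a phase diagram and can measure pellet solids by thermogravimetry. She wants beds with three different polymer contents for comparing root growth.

Vary overall PEG at least twofold within 2.2–5.3 wt%, maintaining two phases with the dextran-rich one in excess.

**Why not choose by PEG-rich endpoints?**

They describe equilibrium, while immediate curing seems to preserve phases partly homogenized by vortexing.

**How does she select recipes?**

She measures identically washed, swollen and packed pellets, fits solids against overall PEG with a slope and intercept, and interpolates. She always cures promptly, because lengthy delays increase solids.

**How can she test this sparsely supported rule?**

She makes equal-PEG batches on different tie-lines, which should give similar solids.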